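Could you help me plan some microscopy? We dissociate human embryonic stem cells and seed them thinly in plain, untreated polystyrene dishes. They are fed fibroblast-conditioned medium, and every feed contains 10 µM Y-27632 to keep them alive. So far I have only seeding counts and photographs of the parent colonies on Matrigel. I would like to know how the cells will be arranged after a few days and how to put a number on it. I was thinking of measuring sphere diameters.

The arrangement you photograph arises from how strongly cells hold on to each other and to the dish, and Y-27632 changes both. It blocks ROCK, which normally sustains the myosin II activity that junctions need. In conditioned medium it also permits attachment to untreated polystyrene, for reasons still unclear. Expect mostly attached, separate, self-renewing cells, with few spheres to measure.

1. Seed about 10,000 cells/cm² and keep the inhibitor in every feed.
2. Keep your medium and surface. In mTeSR the cells fail to attach to this plastic, while on Matrigel your current medium and dose leave colonies intact.
3. Photograph the dish floor on days 2–3. Small clusters appear by day 5.
4. Stain for Oct3/4 and E-cadherin. Report the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, alongside the same fraction for your parent colonies.
5. Confirm Nanog expression, three-germ-layer potential and the return of colonies on Matrigel without inhibitor.

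The evidence comes from one laboratory, so inspect a trial dish before booking a long session.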